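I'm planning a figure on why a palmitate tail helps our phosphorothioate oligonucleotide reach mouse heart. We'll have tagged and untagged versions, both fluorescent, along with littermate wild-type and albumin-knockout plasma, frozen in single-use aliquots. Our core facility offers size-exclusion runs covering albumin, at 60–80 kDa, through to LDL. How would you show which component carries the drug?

Think about how much a retention volume can tell you. Unlike things often share one, and we tend to see whichever the literature promised. A protein with six subunits, for instance, can elute like one with four and falsely corroborate a crystal structure.

Your promised answer is albumin. Other proteins in its window would be silently credited to it, and you might mistake a surviving knockout peak for contamination.

That peak can really survive, with little transfer to lipoproteins, although the evidence is only preliminary. The likely explanation is a rarer, tighter binder, perhaps histidine-rich glycoprotein, which doesn't need the palmitate. So titrate it, transferrin, albumin, HDL and LDL against 2 nM of each oligonucleotide by fluorescence polarization. Order them by plasma concentration divided by Kd, separately for each genotype. Run both plasmas with free-probe and unconjugated controls, then selectively deplete and restore the top candidates. Base the labels in your figure on those results, since an albumin-sized peak alone can't justify writing "albumin".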